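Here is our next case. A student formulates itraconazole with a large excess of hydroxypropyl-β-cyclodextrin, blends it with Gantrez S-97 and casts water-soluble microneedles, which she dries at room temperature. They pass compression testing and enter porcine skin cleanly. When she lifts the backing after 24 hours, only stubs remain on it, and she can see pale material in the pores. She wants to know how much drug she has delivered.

These needles are water-soluble, and that decides how we read the stubs. She has made a dissolving array, whose tips are supposed to stay behind and release their contents.

You may remember that Gantrez and cyclodextrin can be a troublesome combination. That concern applies to crosslinked Gantrez/PEG needles, which should swell and come out whole but can shed tips beneath a cyclodextrin-rich reservoir. Her needles were never meant to be retrieved, so she has no reason to change polymer or set up a glucose comparison.

She should carry out the usual mass balance. First she assays unused arrays to establish the starting dose. Then she measures drug in the used backing, in swabs of the surface, in an extract of the skin and in the receptor fluid. The delivered percentage is 100 times the amount in skin plus receptor, divided by the starting dose. She should also report those two compartments separately, because drug held in skin has not yet crossed it, and check that all four amounts add up to roughly what she loaded.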